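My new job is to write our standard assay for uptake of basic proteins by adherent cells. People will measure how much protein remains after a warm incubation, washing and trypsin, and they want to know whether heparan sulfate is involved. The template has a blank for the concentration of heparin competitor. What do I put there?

The number from each well is the net result of everything heparin does to the protein, and blocking is only one possibility. In CHO cells at 37 °C, a little long-chain heparin multiplies one basic protein's signal by up to five, whereas a lot suppresses it. Yet a little is enough to inhibit another cationic peptide. Any fixed dose or ratio I write down could make someone miss a real dependence.

So each new protein gets a titration in its working medium at 37 °C: none, then roughly 25, 8, 3 and 1 proteins per chain, with more heparin if those all fail to inhibit. The control is a dose that does inhibit, above any that boost. Anyone reporting a boost as entry must first show that the protein is inside, for instance by surface-quenched confocal imaging.

Dependence gets its own heparin-free experiment, comparing cells with and without heparinases I–III (0.1 U/mL, 1 h, 37 °C). I'm deleting the blank and putting in both procedures.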